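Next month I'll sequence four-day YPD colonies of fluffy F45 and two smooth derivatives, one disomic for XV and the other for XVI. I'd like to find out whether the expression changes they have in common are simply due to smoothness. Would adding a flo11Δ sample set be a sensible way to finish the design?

Colony RNA reflects both a strain's shape and everything else its genotype does. In F45, flo11Δ reproduces most of these disomes' strongest changes, whereas cis3Δ, also smooth, changes little. Thus flo11Δ alone exaggerates the role of smoothness.

Grow two independent isolates of each deletion with your strains, and compare fold-change sizes against the parent among the disomes' top responders. Only changes similar across all smooth strains are candidates for smoothness effects. Why the deletions differ is unresolved, so limit your claim to visible smoothness and rest it on cis3Δ.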